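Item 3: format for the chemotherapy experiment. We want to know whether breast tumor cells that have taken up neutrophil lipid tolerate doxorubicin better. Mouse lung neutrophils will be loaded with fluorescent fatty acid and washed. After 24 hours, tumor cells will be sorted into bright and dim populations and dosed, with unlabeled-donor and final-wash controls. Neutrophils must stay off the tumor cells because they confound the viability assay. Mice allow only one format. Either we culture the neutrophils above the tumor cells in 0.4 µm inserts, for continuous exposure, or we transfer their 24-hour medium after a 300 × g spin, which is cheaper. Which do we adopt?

Once inside the neutrophils, the fluorescent fatty acid will largely be esterified into stored triglyceride and membrane lipid. It can leave as free fatty acid carried on albumin, in small vesicles, or in larger vesicles and droplet-containing fragments shed as the cells age. Nothing here establishes which form the tumor cells take up, so the format should preserve as many as possible.

What gets through a 0.4 µm membrane? Albumin-bound fatty acid does, as do small vesicles, though some may stick. Particles approaching a micrometer or more mostly stay above it. If those carry much of the lipid, continuous exposure would deliver little of the relevant cargo. The sorter would still find a brighter tail, and equal drug tolerance could be misread as showing that neutrophil lipid does nothing.

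A 300 × g spin pellets intact neutrophils while leaving soluble lipid and most vesicles, including large ones, in suspension. Any buoyant droplets also stay out of the pellet. The cheaper format therefore delivers the broader range of carriers.

What does it sacrifice? Short-lived mediators will decay, and tumor cells cannot signal back to stimulate release. That could lower transfer, but the question concerns lipid uptake, and esterified lipid should largely survive collection. Continuous exposure also offers less than it seems, since many neutrophils will be dying within the day. Their debris may contribute lipid in either format, so the result should be described as neutrophil-derived lipid without claiming active secretion.

Could neutrophils reach the viability assay? Few should remain if the supernatant is drawn off clear of the pellet, and the subsequent sort provides a further separation from the much larger tumor cells. Dye left over from loading is covered by the final-wash control, and autofluorescence by the unlabeled donors.

We should adopt the transferred 24-hour medium after the 300 × g spin. The one precaution is to apply it fresh, without filtration or a harder clarifying spin, either of which could remove the particles this format preserves.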